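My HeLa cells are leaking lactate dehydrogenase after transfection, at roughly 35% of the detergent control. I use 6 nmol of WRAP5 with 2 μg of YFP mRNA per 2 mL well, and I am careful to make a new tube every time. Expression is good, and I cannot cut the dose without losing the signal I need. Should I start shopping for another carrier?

First test the same recipe after storage, because a new tube may be its harshest form. Assemble a batch now and hold it at 4 °C for a month, setting aside peptide and frozen mRNA. Nobody knows whether a shorter wait works. Then make a fresh batch from those reserves and compare both on a single plate and blot. Expect less leakage with useful expression, although sparse evidence leaves the size of the benefit uncertain. Adopt the stored batch if YFP is sufficient and release drops, preferably well under 20%.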